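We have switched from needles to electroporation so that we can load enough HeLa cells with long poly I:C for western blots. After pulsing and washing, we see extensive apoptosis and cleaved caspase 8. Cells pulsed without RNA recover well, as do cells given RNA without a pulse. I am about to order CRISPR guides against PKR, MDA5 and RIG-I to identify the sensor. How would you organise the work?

Order TRIF guides too, and build the experiment around PKR loss, TRIF loss and their combination. Opening the plasma membrane does not exclude sensing in endosomes. Your unpulsed control may survive simply because cFLIP holds caspase 8 in check. Once cytosolic RNA activates PKR and stalls translation, cFLIP declines and endosomal signalling can kill.

1. Electroporate all three mutants beside parental cells and image from 3 to 24 hours. A single late reading could conceal partial rescue.

2. Pretreat parental cells for six hours with either 20 µM chloroquine or 20 mM ammonium chloride. Protection with G3BP1/TIAR stress granules intact points to an acidification requirement despite active PKR.

3. Express gyrase B–PKR in PKR-deficient cells. Activate it with 10 nM coumermycin, with and without 5 µg/ml poly I:C in the medium, and include RNA alone. Joint survival below the product of the separate surviving fractions suggests synergy, which TRIF deletion should remove.

4. Add both cFLIP isoforms to your blots.

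The drugs are nonspecific and TRIF is only an adaptor, so delete TLR3 before naming it as the receptor.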